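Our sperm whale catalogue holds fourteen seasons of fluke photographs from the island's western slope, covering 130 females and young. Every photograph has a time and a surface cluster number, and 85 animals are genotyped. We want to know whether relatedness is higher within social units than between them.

1. Draft units without genetics, joining animals photographed within two hours of one another in two or more years. This only adds connections, so fourteen seasons can fuse distinct families through many links, leaving no telltale bridge.
2. Build a network per unit per well-sampled season to expose its history. Weight each pair by twice its days in a shared cluster, divided by the sum of both animals' days identified.
3. Find subsets using leading-eigenvector modularity. Scores exceeding roughly 0.3 merit attention, while whales with eigenvector values within 0.1 of zero are uncertainly placed.
4. Before freezing membership, tabulate how often subsets were together and apart each season. This is the deciding step. A sustained climb from separate lives to almost constant company means two original units with a recorded merger date. Irregular reunions mean one unit with labelled modules.
5. Mark poorly sampled units as unresolved, since divisions could go unseen.
6. Compare relatedness with membership by matrix permutation, with subsets combined and then separated. The distinction rests on little evidence, so report both answers.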